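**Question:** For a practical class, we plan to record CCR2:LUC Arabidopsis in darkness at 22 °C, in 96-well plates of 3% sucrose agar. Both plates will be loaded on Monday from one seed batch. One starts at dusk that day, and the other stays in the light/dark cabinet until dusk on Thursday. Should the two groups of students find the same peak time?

**Best answer:** Most people would worry about starting at different times of day, but both runs begin at dusk. What differs is how the plants spend the preceding days, and organisms bring their recent past into even a uniform test. Bacteria unable to make a cofactor, for instance, can multiply normally for hours after washing, probably on reserves from their previous broth.

Your Thursday seedlings bring three light/dark cycles in the wells, which the students could mistake for natural variation between clocks. For unknown reasons, each such cycle delays phase by about an hour and increases damping. Expect peaks nearly three hours later, with perhaps a quarter of the traces impossible to fit.

Sow Thursday's seedlings three days later. Load each plate with six-day-old plants late in the light period, and record from that dusk. Have both groups report their percentage of failed fits alongside the peak times.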